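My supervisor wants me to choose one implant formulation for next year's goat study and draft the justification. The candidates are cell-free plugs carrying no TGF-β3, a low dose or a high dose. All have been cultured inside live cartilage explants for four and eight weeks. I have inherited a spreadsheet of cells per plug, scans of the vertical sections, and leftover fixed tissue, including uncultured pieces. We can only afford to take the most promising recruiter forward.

A cell count from a long explant culture may reflect how much the cartilage has broken down. As the articular surface erodes, chondrocytes appear to come loose and spread onto the plug. If I just sort this spreadsheet, I could spend our goats on the formulation that protects cartilage least.

The missing column is erosion, so that comes first. I will have the scans coded and judge the whole surface, with uncultured tissue showing what cutting alone does. An intact surface is 0, a missing lamina splendens (the thin outer layer) is 1, moderate superficial erosion is 2, and a completely lost surface is 3. Good collagen II staining would not prove the surface intact.

From those same sections, I need raw plug counts and their classes: 0 for none, 1 for one to four, 2 for five to nineteen, and 3 for confluence. I will log interior cells and growth over the cartilage separately.

Next I will reduce each explant to one entry, graph erosion and colonization by dose and time, and compare doses both as they stand and at similar erosion within each harvest.

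That gives me my decision rules. A dose with more cells and no worse erosion has the best claim, allowing for proliferation. One that leads in both may merely be releasing cells. One with few cells and smooth cartilage stays in contention. If the doses scarcely share any grades, I will write that these data cannot identify the best recruiter.

Before committing, I want scanning electron micrographs of delamination and emerging cells, plus a collagen I stain in case the colonizers have turned fibroblast-like.

My justification must admit that the erosion link is correlational, with mixed results elsewhere, and that the matched comparison is unvalidated. I will check the link donor by donor. Living joints also have other cell sources, so the ranking may change in goats.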